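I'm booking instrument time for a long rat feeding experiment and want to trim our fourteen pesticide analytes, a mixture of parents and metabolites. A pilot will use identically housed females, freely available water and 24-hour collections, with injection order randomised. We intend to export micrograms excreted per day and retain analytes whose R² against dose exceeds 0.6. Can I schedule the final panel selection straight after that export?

Instrument drift would be the usual concern, but randomised injections should stop it masquerading as a dose effect.

I would look instead at making a permanent selection from a derived number alone. A product inherits error from both its factors. Unless the second factor cancels substantial variation in the first, the product is less precise, and a fixed cutoff turns that imprecision into rejected candidates.

Your daily micrograms are concentration multiplied by collected volume. With animals kept alike and sampled for a whole day, there is probably little dilution to cancel, while incomplete collection makes volume unreliable. Concentrations of the lipophilic analytes may also be nearly independent of flow. A compound that would pass on concentration could therefore fail on amount and never be measured again.

In this kind of experiment, conversion can lower the dose correlation for most of the panel, especially the parents. Polar metabolites can lose as well, and thin evidence puts their gains at only a few hundredths of R².

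Schedule an analysis step before selection, and export concentration and volume separately. See whether volume follows dose, because conversion would then change the signal itself. Fit both measures for every analyte in the same rats, and resample rats within dose groups to put an interval on the R² difference. Check rank correlation and separation of neighbouring doses too. Then apply your cutoff to concentration, substituting amount only for analytes with a clear advantage.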